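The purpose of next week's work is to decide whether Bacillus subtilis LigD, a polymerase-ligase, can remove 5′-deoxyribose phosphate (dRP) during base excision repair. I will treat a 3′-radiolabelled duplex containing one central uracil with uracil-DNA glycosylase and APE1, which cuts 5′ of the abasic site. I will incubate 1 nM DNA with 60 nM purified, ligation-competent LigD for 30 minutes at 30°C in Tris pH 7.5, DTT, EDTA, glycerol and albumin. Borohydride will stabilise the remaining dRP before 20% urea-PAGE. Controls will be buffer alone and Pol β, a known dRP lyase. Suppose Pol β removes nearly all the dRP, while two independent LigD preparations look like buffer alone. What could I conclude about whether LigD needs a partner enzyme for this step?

Pol β removing nearly all the dRP would show that the substrate was properly incised and that the gel resolves the product. Spontaneous loss of dRP could obscure a weak activity, but a clear difference between buffer and Pol β would mean that plenty of substrate survived. Dead protein also seems unlikely with two ligation-competent preparations, and at a sixtyfold excess over DNA, even a single turnover should be visible.

Ligation competence, though, has to be established with divalent metal, and this reaction contains EDTA with no added magnesium or manganese. Lyase chemistry itself needs no metal, since a lysine forms a Schiff base with the sugar and β-elimination follows. That is why Pol β works in EDTA. But LigD must also bind the nick and position the sugar, and both its polymerase and ligase domains use metal. If metal helps it engage this DNA, or if dRP removal follows insertion of the missing nucleotide, a self-sufficient LigD would look exactly like buffer. Pol β would work regardless, so it cannot expose that failure.

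Could leftover APE1 be covering the nick? It does bind its product, but Pol β's success would show that the site becomes accessible, and excess LigD has thirty minutes to compete. That worries me much less than the missing cofactors.

Restoring them would change the readout somewhat. With metal and nucleotide, adenylated LigD could fill the gap, remove dRP and seal the strand, moving the label into full-length DNA. Metal might also alter background dRP loss, so the comparison needs matching blanks.

I would conclude only that LigD shows no detectable dRP removal under metal-free conditions. I am confident that this cannot establish a need for a partner, although I cannot say whether cofactors would reveal activity. Next week, add reactions with magnesium and manganese in excess over EDTA, with and without the templated dNTP, each beside its own LigD-free blank, and score both dRP-free and sealed products.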